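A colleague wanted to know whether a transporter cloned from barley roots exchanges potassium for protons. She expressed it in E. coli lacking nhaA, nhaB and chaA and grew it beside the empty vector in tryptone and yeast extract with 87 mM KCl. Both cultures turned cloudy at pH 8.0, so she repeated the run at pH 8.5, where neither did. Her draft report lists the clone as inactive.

That verdict could discard a working antiporter. Added potassium lets the host itself grow at pH 8.0, while pH 8.5 can stop even cells with real K⁺/H⁺ antiport. She should omit the KCl, buffer at pH 8.0 with 100 mM HEPES–Tris, and read OD600 after 24 hours at 37 °C. Tryptone and yeast extract provide enough potassium for rescue. These conditions have had little testing, so she must see a known K⁺/H⁺ antiporter grow while empty vector and a Na⁺(Li⁺)-only antiporter fail. Only then should she score the barley clone.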